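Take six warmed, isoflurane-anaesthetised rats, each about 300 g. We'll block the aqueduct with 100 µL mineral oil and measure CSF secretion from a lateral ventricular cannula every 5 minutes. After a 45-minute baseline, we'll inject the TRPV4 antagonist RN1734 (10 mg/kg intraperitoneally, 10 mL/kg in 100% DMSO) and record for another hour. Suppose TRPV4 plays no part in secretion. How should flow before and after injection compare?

If TRPV4 plays no part, blocking it should leave flow unchanged, but that prediction requires an inert injection. Here each rat receives 3 mL of undiluted DMSO, about 11 g/kg, which is around the acutely lethal range by this route.

That is about 42 mmol entering roughly 200 mL of body water, a load on the order of 200 mOsm/kg once distributed. A rise of only a few tens of mOsm/kg in plasma can appreciably reduce CSF formation. DMSO crosses membranes, so its osmotic effect is partial and fades, but during absorption it should still draw water from the brain and ventricles. Fluid shifts into the peritoneum, haemolysis and circulatory depression would further compromise secretion. Ordinary drift over an hour of stable anaesthesia should be small by comparison.

Flow will therefore most likely fall after injection, perhaps sharply, even with no role for TRPV4, and some animals may deteriorate or die. The exact size cannot be predicted, but the fall would mimic successful antagonism. The drug should be reformulated in a tolerated vehicle, with DMSO at roughly 0.5 mL/kg or less and solubility confirmed, and compared with a matched vehicle group. Little change would then be expected in either group.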